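Toluidine Blue is used to reveal pectin in the walls of isolated leaf hairs. Hairs released by vortexing colour within minutes, while gently stirred ones need about an hour, probably because undamaged cells admit dye slowly. A brief stain makes them seem short of pectin.

Counts of nerve cells in fish retinas also depend on staining. Where the eye's jelly clings to the tissue, cells stay faint and are missed, probably making a dense band look patchy. In both cases, a reading meant to describe the target seems partly to describe the route to it.

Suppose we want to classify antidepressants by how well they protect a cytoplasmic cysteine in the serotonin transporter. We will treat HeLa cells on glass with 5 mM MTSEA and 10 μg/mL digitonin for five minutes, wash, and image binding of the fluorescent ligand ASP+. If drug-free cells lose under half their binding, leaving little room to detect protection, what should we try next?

Here too a chemical must cross a covering before it can report anything, and whatever it misses is scored as unresponsive. MTSEA corresponds to the dye, the plasma membrane to the jelly, and unmodified transporters to the pale cells. We could discard a good reporter cysteine, believing that modification barely affects it. Waiting longer helps with leaf hairs, but here the established remedy is to open the barrier.

Although MTSEA is called permeant, partial inhibition at millimolar concentrations can simply mean insufficient permeabilization. Test 1 μM to 5 mM MTSEA at digitonin doses from zero to beyond 25 μg/mL, normalizing each curve to reagent-free cells given the same detergent. Choose the lowest dose giving maximal inhibition while preserving fluoxetine-sensitive ASP+ binding at the membrane. Consider the effect truly partial only if it plateaus with both detergent and reagent. Then compare the antidepressants at that dose, including them only during modification.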